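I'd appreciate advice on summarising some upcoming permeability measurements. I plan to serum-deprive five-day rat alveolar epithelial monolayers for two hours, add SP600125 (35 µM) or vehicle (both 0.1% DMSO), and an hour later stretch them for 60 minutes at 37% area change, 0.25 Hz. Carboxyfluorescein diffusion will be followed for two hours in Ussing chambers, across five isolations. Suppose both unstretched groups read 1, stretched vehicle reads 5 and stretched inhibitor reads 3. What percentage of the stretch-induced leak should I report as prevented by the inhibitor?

Carboxyfluorescein is a small, charged tracer that crosses intact cell membranes poorly, so its flux mainly reports passage between cells or through gaps in the monolayer. Even an unstretched monolayer lets some through, which means that the stretch-induced leak is the increase above the matching unstretched control. In your example, that is 5 − 1 = 4 units with vehicle and 3 − 1 = 2 units with SP600125.

Because dead cells can also leave gaps, it is natural to wonder whether toxicity from the inhibitor or DMSO distorts this comparison. However, the DMSO is only 0.1% and is shared by all groups, and the identical unstretched readings indicate that the inhibitor alone does not disturb the barrier over this period. A 37% stretch may injure some cells, and the inhibitor could alter how many, but leak avoided by sparing cells is still leak prevented. That would bear on a claim about junctional signalling specifically, and it leaves the percentage you are asking for unchanged.

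**Report that the inhibitor prevented 50% of the stretch-induced leak**, calculated as (4 − 2)/4 × 100. Dividing the drop from 5 to 3 by 5 would give 40%, but that is the reduction in total permeability of the stretched monolayers, including the baseline that was there without stretch.

With the real data, calculate the percentage within each isolation using its own four groups, then give the mean and confidence interval with n = 5, alongside the group values. Suitable wording would be, "SP600125 (35 µM) reduced the stretch-induced increase in carboxyfluorescein permeability by 50%, with permeability reaching three times the unstretched level, compared with five times in vehicle-treated monolayers."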